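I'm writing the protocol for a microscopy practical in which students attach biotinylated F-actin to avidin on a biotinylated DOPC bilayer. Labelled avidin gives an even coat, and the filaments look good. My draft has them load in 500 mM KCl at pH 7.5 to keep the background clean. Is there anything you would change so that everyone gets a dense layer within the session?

Load at 50 mM KCl. Avidin's positive charge brings negative actin within reach of its binding pockets, so at low salt the surface should fill within minutes. High salt screens that pull and can suppress biotin capture along with the background. Evidence at intermediate salt is thin, but 500 mM risks a sparse layer, which you can check side by side beforehand. If you need high salt, use neutravidin or native streptavidin. Test specificity separately with a biotin-blocked chamber, and move to neutravidin if it retains many filaments.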